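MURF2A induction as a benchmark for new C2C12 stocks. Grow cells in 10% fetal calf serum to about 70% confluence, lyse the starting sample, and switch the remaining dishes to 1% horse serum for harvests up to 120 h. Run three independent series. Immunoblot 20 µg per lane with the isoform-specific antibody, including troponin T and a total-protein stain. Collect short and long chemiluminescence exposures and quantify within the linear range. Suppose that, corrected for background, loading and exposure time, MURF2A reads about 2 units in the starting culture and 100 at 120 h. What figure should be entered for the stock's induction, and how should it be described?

Enter approximately 50-fold induction. Describe it as the increase in MURF2A immunoreactivity per unit total protein after 120 h in 1% horse serum, relative to the starting culture at about 70% confluence.

The figure is 100 divided by 2. Both readings have been corrected for background, loading and exposure time, and both come from the linear range, so they can be compared directly. The long exposure makes the faint starting band measurable, while the short exposure keeps the late band from saturating.

The faint starting band could come partly from a few cells that differentiated spontaneously. As a rough illustration, if 2% of the starting protein came from cells expressing MURF2A at the 120 h average, they would supply the entire band. That would matter for a claim that proliferating myoblasts themselves contain MURF2A, or that each cell increases its content 50-fold. This benchmark, however, describes the whole culture, and any early differentiating cells are a real part of that stock's starting state. The culture goes from 2 units to 100 whichever cells supply the signal, so nothing should be subtracted and the figure stands. Troponin T in the same lysates provides the accompanying record of differentiation at the start and end.

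Calculate the ratio separately for each of the three series and report the geometric mean and range. Keep the two underlying readings beside it, because a small denominator limits precision: starting values of 1.5 and 2.5 would give about 67-fold and 40-fold. Later stocks should be assessed at the same starting confluence and harvest time.

The record can read: "MURF2A increased approximately 50-fold in whole-culture lysates, from a low but measurable starting level of about 2 units to about 100 units after 120 h of differentiation, normalized to total protein, in three independent series."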